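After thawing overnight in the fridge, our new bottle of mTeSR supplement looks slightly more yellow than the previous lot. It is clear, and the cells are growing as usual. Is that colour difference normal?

Yes, a slight colour difference between lots is normal. The supplement is rich in albumin, whose natural yellow tint varies from batch to batch. With a clear solution and cells growing as usual, I'd carry on using it without any extra testing.

- Mix the thawed supplement gently but thoroughly before adding it to the basal medium, and note the lot number.
- Keep complete medium in the fridge, protected from light, for up to two weeks, or freeze aliquots at −20°C for up to six months.
- Warm only what you need to room temperature, since FGF2 loses activity at 37°C.

I'd only contact STEMCELL Technologies if you saw persistent cloudiness, or poorer growth or more differentiation that coincided with the new lot.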